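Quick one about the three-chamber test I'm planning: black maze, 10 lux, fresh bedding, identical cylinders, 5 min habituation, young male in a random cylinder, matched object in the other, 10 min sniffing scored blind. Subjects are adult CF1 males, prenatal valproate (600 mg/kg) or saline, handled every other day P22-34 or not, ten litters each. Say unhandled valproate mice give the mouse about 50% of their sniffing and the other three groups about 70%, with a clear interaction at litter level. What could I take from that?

My first thought is whether a liking for one side of the box could produce that 50%. Mice can have side preferences, but the stimulus mouse is placed at random, so a favoured side should help and hinder the social score about equally often. To create this pattern, placement would have to be badly unbalanced in just one group across ten litters, or that group alone would need a side bias strong enough to override social interest. With dim light, fresh bedding and identical cylinders, and three groups reaching 70% in the same apparatus, I find that unlikely.

I also wonder whether the unhandled valproate mice might simply be too anxious or inactive to explore. However, the measure is a share of sniffing, so a general reduction would shrink both times without pulling 70% down to 50%. They would have to investigate so little that the ratio became meaningless, and I would see that immediately in the total sniffing times already being scored. Provided those are reasonable, the result reflects where the mice direct their interest.

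So I would take the result at face value. Prenatal valproate abolished the normal preference for a mouse over an object in unhandled adult CF1 males, and handling every other day from P22 to P34 prevented or reversed that deficit, with a benefit lasting into adulthood. The litter-level interaction, with both saline groups near 70%, supports an effect of handling that depends on prenatal exposure. I would describe it as a rescue of sociability in this test, leaving open whether handling works through reduced stress reactivity or some other route.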